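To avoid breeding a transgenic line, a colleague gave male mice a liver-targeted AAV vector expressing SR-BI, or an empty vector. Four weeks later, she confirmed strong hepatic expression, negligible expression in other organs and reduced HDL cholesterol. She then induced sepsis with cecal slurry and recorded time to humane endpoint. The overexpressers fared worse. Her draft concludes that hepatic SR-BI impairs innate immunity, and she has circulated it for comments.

The conclusion is premature, because restricting expression to the liver does not restrict its consequences. Mouse adrenals stock their cholesterol from HDL. Hepatic SR-BI overexpression can almost exhaust that stock before illness and limit corticosterone output during sepsis. Evidence for this is thin and comes from transgenic males, so she should check her vector model directly.

She should measure the percentage of adrenal cortex stained by Oil Red O at rest and 24 hours into sepsis, and compare septic corticosterone between vector groups.

Most importantly, she should repeat the survival experiment with steroid and vehicle arms for both vectors. A starting regimen is subcutaneous 6α-methylprednisolone at 1.6 mg/kg plus fludrocortisone acetate at 40 µg/kg at induction, followed by half doses daily for four days. Each treated group must be judged against vehicle recipients carrying the same vector, because steroids could erase the difference by harming the empty-vector mice.

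Improved survival in overexpressers, together with low lipid and corticosterone, would support an adrenal contribution. No improvement would point toward other mechanisms, including her immune explanation.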